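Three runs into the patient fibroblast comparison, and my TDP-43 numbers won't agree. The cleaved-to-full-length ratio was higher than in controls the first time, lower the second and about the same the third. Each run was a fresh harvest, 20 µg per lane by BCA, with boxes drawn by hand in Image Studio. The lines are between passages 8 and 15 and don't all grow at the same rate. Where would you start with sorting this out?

I'd start by running all three harvests on one gel, in duplicate if they fit. If they now agree, the variation came from blotting or quantification. If they still disagree, look at the cultures and lysis. A ratio that flips direction may also mean there's no real difference.

- Quantification is my first suspect, because a faint fragment is very sensitive to box placement and background. Reanalyse your existing scans blind, with identical boxes and local median background. Check for saturation, and run 5, 10, 20 and 40 µg to find a load where both bands are linear.
- Culture state comes next, since stress and cell death promote caspase cleavage of TDP-43. Keep lines within two or three passages of each other, feed them the day before, rinse off floaters and harvest each at 70 to 80% confluence, staggering the seeding to suit their growth.
- Lysis can create or lose fragments. Work on ice with fresh protease inhibitors, and keep sonication and spins identical, since fragments can end up in the pellet. Lysing directly in hot SDS buffer avoids both problems.
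- The antibody matters if the 35 kDa fragment barely clears background. Proteintech 10782-2-AP can show full-length well yet miss basal fragment, leaving you measuring noise, so try Abcam ab57105. This varies between labs and may not hold in fibroblasts, so compare them on the same lysate.

Include a pooled reference lysate on every gel, and treat each donor as one biological replicate. If the fragment is clearly measurable and three matched harvests still scatter around the control value, you probably have no detectable baseline difference.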